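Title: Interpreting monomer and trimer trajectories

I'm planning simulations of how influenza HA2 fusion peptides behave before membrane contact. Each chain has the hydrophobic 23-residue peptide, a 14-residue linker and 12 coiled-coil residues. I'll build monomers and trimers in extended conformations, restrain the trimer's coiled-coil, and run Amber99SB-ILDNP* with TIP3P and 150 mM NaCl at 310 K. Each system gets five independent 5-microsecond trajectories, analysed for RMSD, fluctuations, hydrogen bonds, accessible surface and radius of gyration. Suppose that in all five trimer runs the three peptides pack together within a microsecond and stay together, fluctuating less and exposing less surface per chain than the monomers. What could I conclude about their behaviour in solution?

I'll follow the peptides from their starting structures to the final averages. They begin extended, with hydrophobic side chains exposed and no membrane to enter. A monomer can bury those groups only against itself, while a trimer chain can also use its neighbours. The tethers prevent escape: three peptides within a radius of roughly 3 to 4 nm are at about 20 to 40 mM. That confinement is reasonable, since the real coiled-coil also holds them together.

Could the water be creating the association? TIP3P with this force field family tends to make disordered chains too compact and protein contacts too favourable. To reverse the result, however, these peptides would have to prefer separation even at tens of millimolar. HA fusion peptides are strongly hydrophobic and aggregate readily in water at far lower concentrations. I would expect the bias to exaggerate the tightness and lifetime of the cluster, but it is unlikely to be the reason a cluster forms.

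Once packed, the chains could stay trapped in whichever arrangement they first reach. Five runs without separation show reproducible association lasting microseconds, but they give no equilibrium constant or unique structure.

Finally, the coordinates become per-chain numbers, which could include the restrained coiled-coil. Those 12 residues will fluctuate less and bury surface by construction, potentially accounting for a sizeable share of a whole-chain difference. I would therefore calculate both measures over the 23 peptide residues alone. The observed packing doesn't depend on that bookkeeping.

I would conclude that the simulations support the three tethered fusion peptides readily associating in solution before membrane contact, shielding hydrophobic surface and restricting one another's motion. That qualitative reading is likely right for this construct. The exact compactness remains model dependent, and the runs don't establish persistence beyond microseconds or what happens when a membrane is within reach.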